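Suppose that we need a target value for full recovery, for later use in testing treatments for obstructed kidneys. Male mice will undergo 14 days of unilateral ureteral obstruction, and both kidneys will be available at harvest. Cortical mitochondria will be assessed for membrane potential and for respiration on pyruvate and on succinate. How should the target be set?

One reference must here serve several measurements, and it will distort any for which it behaves differently than assumed. In RNA sequencing, a single scaling factor corrects genes that track total reads, but leaves false trends in those that do not.

The handy reference is the unobstructed kidney. Its membrane potential and pyruvate respiration can look normal while its succinate respiration is roughly halved. A treatment could then achieve "full recovery" by matching another impaired organ.

Because both kidneys can be affected, set the target with time-matched, sham-operated mice. Process their kidneys alongside both experimental kidneys at equal protein, and compare the three groups endpoint by endpoint. Accept the unobstructed side as normal only where its confidence interval against sham excludes a meaningful difference.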